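Susceptibility testing is meant to identify drugs worth pursuing. In room air, however, a compound that blocks fatty acid desaturation can seem powerless against Cryptococcus, although it inhibits the fungus at tissue carbon dioxide levels, possibly because the membrane changes. When a test omits a relevant cue from the body, every replicate repeats the same underestimate.

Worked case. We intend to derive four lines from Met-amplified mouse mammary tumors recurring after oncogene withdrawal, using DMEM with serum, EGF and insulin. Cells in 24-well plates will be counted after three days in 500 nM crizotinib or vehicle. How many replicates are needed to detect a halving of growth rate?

These wells also share an environment unlike tissue. The medium corresponds to room air, and stromal HGF, Met's ligand, to carbon dioxide. If controls hardly grow, replication merely makes a misleadingly small effect precise.

Met-amplified cells can require HGF even in this supplemented medium. Since laboratories' results vary, establish the requirement before fixing sample size. Derive the lines in 250 ng/mL HGF from the outset, with smaller cultures lacking it. Pilot drug and vehicle with and without HGF, calculating doublings from starting and final counts. Then base the number of replicates on variation between independent runs in which the controls grew.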